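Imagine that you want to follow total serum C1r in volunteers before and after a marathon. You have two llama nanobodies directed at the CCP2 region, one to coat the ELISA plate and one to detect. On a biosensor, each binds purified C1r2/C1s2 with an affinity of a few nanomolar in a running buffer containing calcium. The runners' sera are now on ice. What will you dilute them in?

Most of you would copy the biosensor buffer, and you might get an almost blank plate. Serum brings in C1q, and the fully assembled C1 complex probably shields the sites you need. You might calculate that it falls apart at 1:100, but detection can still fail there, even with no calcium added. So put 5 mM EDTA in a calcium-free diluent, for runners and standards alike. Stripping out calcium releases C1r. Shielding remains an inference, which you can test by checking whether EDTA raises the serum signal while leaving purified C1r unchanged.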